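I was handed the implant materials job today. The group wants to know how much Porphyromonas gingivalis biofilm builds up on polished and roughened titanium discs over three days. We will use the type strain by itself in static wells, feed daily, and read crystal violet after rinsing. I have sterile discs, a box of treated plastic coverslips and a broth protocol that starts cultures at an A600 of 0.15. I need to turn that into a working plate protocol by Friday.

I should start at an A600 of 0.01 and test densities on either side before comparing finishes. The broth protocol is meant to get suspended cells growing, while I need cells that stay attached. On treated plastic, heavier seeding can weaken or abolish this organism's biofilm, yet 0.01 establishes well through daily feeding. Copying 0.15 could leave both finishes bare and make them look resistant to colonization.

That pattern is only one laboratory's observation, with no measured size, and I cannot assume it holds on titanium. I will include the plastic coverslips as a reference.

First, I will pre-reduce brain heart infusion with hemin and menadione for a minimum of 48 hours. I will wash a 48-hour anaerobic culture once in PBS, take it up in that medium and read its A600.

The stock volume is the target A600 times the final volume, divided by the stock A600. If the stock reads 1.25, then 25 mL at 0.01 takes 0.2 mL of stock and 24.8 mL of medium. I will prepare 0.003, 0.03, 0.1 and 0.3 the same way, and put all five densities on every surface, using three independent cultures.

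The plates will stay anaerobic for 72 hours, with about three-quarters of the medium replaced each day. Every piece then gets one gentle PBS rinse before staining. Each surface needs its own medium-only blank to subtract, since rough metal may hold dye differently. I will choose the density on corrected stain and cross-check with species-specific qPCR, bearing in mind that DNA from dead cells and the matrix also counts.

A bare disc in a turbid well will send me to fewer cells first. A bare disc in a clear well will send me to check the starter's viability and the chamber. Any later change of strain, medium, surface or duration means running the series again.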